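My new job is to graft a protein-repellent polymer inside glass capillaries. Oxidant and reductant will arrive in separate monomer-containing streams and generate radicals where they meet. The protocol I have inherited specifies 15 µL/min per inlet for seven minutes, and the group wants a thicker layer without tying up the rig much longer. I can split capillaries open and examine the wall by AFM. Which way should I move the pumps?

Most people would slow them down. Yet brief nitrobenzenediazonium/iodide grafting on graphite gives just a monolayer at slow or very fast flow, and double that mid-channel in between. Slow flow needs an hour to draw nearly level, possibly because iodine quenches the radicals. My polymer could go either way, so I will run 3, 15 and 60 µL/min in duplicate for seven minutes, measuring thickness and holes at one fixed position. If a flow wins by more than the duplicate spread, I will keep it and try extra time next. Otherwise, I will choose on coverage and monomer use.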